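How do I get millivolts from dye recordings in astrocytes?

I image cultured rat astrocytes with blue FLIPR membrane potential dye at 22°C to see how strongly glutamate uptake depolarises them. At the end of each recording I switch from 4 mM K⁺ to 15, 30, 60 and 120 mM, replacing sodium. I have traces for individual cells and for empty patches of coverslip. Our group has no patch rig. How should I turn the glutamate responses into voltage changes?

Fit your potassium steps to the Nernst relation, and compare the dye's fitted apparent charge, z, with −0.7 before converting anything.

1. Confirm that all solutions contained the same dye and quencher concentrations. Subtract the empty-coverslip signal.
2. Take F0 in 4 mM K⁺ and F at each plateau, about 30 seconds after switching.
3. For each preparation, regress ln(F/F0) on ln(K/4), using only concentrations above 10 mM. Allow an intercept, since cells stray from Nernst behaviour near resting K⁺, and check that the plot is straight. If K⁺ dominates the potential, the slope is −z.
4. Judge that slope as described below. If it passes, convert the glutamate responses with ΔV = (25.4 mV/|z|) × ln(F/F0).

A magnitude around 0.6–0.7 is what you hope for. In cells dominated by K⁺, this calibration can come within about 10% of voltage clamp.

A magnitude well below 0.6 may mean the cells depolarised less than Nernst predicts, which could inflate your answers twofold or more. Astrocytes are known for their potassium conductance, but you cannot assume it dominates in your cultures. Have a slope like that verified electrically before using it, ideally by a colleague who can image during perforated-patch voltage clamp.

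A magnitude of 1 or more suggests your answers will be too small. This is the risk of the obvious alternative, the Goldman-Hodgkin-Katz equation with published permeabilities. Overstated Na⁺ and Cl⁻ terms shrink the calculated voltage range, so the dye looks more sensitive than it is, even when the fit is excellent.

The benchmark rests on limited single-cell evidence from other cell types, and that same clamp recording would test it in astrocytes. Report your results as changes, since this procedure gives no absolute potentials.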